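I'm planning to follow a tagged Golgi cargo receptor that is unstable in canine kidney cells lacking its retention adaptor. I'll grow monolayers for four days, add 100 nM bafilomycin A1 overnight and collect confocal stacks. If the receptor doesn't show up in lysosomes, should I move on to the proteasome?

Best answer: You'd be excluding a pathway on the word of one inhibitor, and an inhibitor acting at two stages can point to the wrong route. One that stops amyloid clusters forming on fibrils also inactivates existing clusters, making those from free protein look fibril-derived.

Bafilomycin affects Golgi acidity as well as lysosomal digestion. Given overnight, it can rescue Golgi enzymes in place, apparently by stalling exit. I'd only suspect that for your receptor, but it could make the true destination look empty.

Try isolating lysosomes without bafilomycin from parental and mutant cells. Blot for the receptor and any fragments, since staining can miss these. Include cultures with and without 24 hours of E64d, leupeptin and pepstatin A, as digestion may hide what arrives. Treat a blank as inconclusive, and extra receptor or fragments in clean mutant lysosomes as support for delivery.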